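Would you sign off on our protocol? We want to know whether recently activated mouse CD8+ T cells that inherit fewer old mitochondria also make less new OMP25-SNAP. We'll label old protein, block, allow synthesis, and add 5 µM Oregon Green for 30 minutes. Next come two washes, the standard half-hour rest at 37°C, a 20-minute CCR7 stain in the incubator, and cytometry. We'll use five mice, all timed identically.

Look at how long the cells remain active after you have tagged their product. What survives such an interval reflects removal as well as manufacture, and equal waits don't produce equal losses when removal rates differ. Microscopists face this with the internalized IL-10 receptor, which is rarely seen in autophagy-marked compartments unless traffic is slowed, probably because it moves on so quickly.

You are allowing fifty warm minutes for mitophagy to send green protein to lysosomes, which is long enough for signal to drop. Cells with little old label lose new label fastest, so your protocol could produce exactly the result you're testing for, even if synthesis is equal.

Please change the ending before you run it. Wash two or three times in cold buffer, spinning for five minutes at 4°C, drop the rest, and acquire immediately from ice. Move the CCR7 stain ahead of the green label, and keep any later staining brief and cold. Check for leftover dye with tag-negative and freshly blocked cells, adding washes if necessary. Use that reading for synthesis. Any cells returned to 37°C are in a degradation chase, so give those aliquots 20 nM bafilomycin A or vehicle and read them at 30, 60 and 120 minutes. Attribute dimming that the drug reduces to clearance.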